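Anything weakly anchored may come away during an assay, leaving a loss that passes for a result. Cultured intestinal glands can detach in magnesium-free buffer, probably because their adhesion proteins need the ion. When they go out with the washes, hormone signal falls although the remaining glands may be working normally.

Microneedle arrays held by a loose weight can rise out of skin beneath a liquid drug reservoir. They then deliver nothing, and the drug appears unable to cross. Both low readings arise because something is no longer where it was put.

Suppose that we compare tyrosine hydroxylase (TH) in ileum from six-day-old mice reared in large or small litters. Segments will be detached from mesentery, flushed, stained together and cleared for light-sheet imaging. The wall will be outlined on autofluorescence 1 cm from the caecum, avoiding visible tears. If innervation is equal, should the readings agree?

This plan also assumes that handling leaves everything attached. Like the glands or the array, outer muscle can come off, and it takes the myenteric plexus with it. The segment still looks intact, but expect less total TH and probably a lower mean. Separately, bright axon bundles entering from the mesentery raise the mean wherever the outline includes them. Equal groups can therefore read differently. Working blind:

1. Reconstruct each whole segment as 3D surfaces from both channels.
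2. Rotate it to find edges where muscle gives way to submucosa.
3. Keep only wall with complete myenteric and submucosal plexuses, rejecting segments that have none.
4. Display TH and cut out bundles arriving from outside.
5. Exclude mucosa and lumen, then divide summed TH by the retained volume.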